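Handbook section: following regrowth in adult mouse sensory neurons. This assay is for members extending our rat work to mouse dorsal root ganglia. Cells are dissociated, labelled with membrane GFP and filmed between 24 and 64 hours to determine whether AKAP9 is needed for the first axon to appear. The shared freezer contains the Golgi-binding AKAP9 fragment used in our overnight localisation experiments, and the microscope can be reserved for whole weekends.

1. Choose fluorescently marked CRISPR knockout for these movies. In rat neurons, the fragment suits readouts at 24–36 hours but impairs longer survival, making death look like failed initiation.
2. Before plating, nucleofect about one million cells with membrane GFP and BFP-marked Cas9 targeting mouse AKAP9. Use 0.5–1 µg of each plasmid, at most 2 µg combined, and change the medium two hours later. Early delivery allows time for protein turnover.
3. Run a non-targeting guide and, preferably, independent targeting guides, to separate AKAP9 loss from delivery and off-target effects.
4. Stain sister dishes for AKAP9 and GM130 at 48 hours. The timing comes from limited rat evidence, so check both depletion and survival in mouse cultures.
5. Image every 10–20 minutes at about 20–50 ms per exposure to limit light damage.
6. Score blind, dividing initiators by viable, initially axonless neurons per culture. List deaths and existing axons separately so that neither distorts the fraction.
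7. Support Golgi-specific claims with short fragment assays, because knockout removes every pool of AKAP9.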